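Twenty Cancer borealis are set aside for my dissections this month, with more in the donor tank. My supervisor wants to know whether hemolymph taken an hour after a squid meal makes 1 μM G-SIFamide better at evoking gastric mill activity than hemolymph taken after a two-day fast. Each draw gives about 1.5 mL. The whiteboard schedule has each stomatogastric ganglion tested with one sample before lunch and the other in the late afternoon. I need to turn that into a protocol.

The afternoon test has to come out of the comparison. Once a ganglion has seen G-SIFamide in hemolymph, I should expect little gastric mill response for hours, however well I rinse it. Swapping the order on alternate days would just spread that loss across both groups. The peptide would still quicken the pyloric rhythm, so the preparation would look recovered.

I will instead draw lots, putting ten ganglia in the squid group and ten in the fasted group, with one peptide-in-hemolymph exposure apiece.

The draws are too small to superfuse, so I will make a 400 μL petroleum jelly well around the desheathed ganglion and refill it three times at every switch. Still solution warms, so saline gets the same handling. After cutting the descending inputs, I leave the preparation for half an hour. Next come 15 minutes of saline and 15 of saline containing 1 μM peptide, which does not detectably desensitize. I must keep 10 μM away from these ganglia, because that does. Saline then flows for 75 minutes. Fresh, chilled hemolymph goes in for 15 minutes, when I expect only pyloric slowing. I replace it directly with the same sample, just spiked to 1 μM, for a final 15 minutes.

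For scoring, I want inferior cardiac bursts at least a second long, with pauses in the pyloric rhythm and coordinated firing of the lateral gastric, anterior median, and dorsal gastric neurons. Tidy alternation is unnecessary. I ignore minute one and sort four 200-second stretches into rhythmic, irregular, or nonrhythmic.

I will compare rhythmic fractions and long burst counts with ten replicates per group. Merely counting responders would hide a difference, since most ganglia should respond somewhat. Any feeding effect may remain uncertain at this size.

On spare afternoons I can wash and repeat the last incubation to see the carryover myself, filing those recordings separately.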